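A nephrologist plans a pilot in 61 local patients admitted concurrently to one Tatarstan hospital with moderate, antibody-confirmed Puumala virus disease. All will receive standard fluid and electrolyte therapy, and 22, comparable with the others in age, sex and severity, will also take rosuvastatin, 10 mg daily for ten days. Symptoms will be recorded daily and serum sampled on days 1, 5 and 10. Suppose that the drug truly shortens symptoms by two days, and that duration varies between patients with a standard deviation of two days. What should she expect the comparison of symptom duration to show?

She should expect symptoms to end about two days sooner with rosuvastatin, and the difference will very probably be statistically significant.

With 22 treated and 39 untreated patients, the standard error of the difference is 2 × √(1/22 + 1/39), or about 0.53 days. The true effect is nearly 3.8 standard errors, giving roughly 95% power at a two-sided 5% threshold. A typical 95% confidence interval would run from about 0.9 to 3.1 days shorter. Daily recording is fine enough to resolve this.

Different virus strains could distort the comparison only if they differed appreciably in the illness they caused and were unevenly divided between the groups. These patients come from one area during the same period, so both groups were infected from the same local bank vole populations, and their severity is comparable. Nothing links strain to treatment, and any minor strain effects are already part of the two-day standard deviation. The pilot is large enough to reveal a benefit of this size.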